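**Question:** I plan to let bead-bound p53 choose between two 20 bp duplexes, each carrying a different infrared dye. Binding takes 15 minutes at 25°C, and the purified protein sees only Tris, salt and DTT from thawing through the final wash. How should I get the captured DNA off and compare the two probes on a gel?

**Best answer:** Most people would worry that equal-length probes run together, but your two dyes distinguish them.

The subtler issue is relying on a treatment to clear a label, since firmly held labels can outlast it. In tissue staining, borohydride bleaches antibody dyes yet, for unknown reasons, spares a similar dye attached to the DNA label EdU. And after mild glutaraldehyde fixation, p53 carries short duplexes right through a cold SDS gel.

That retention involves a fixed complex, however, and nothing in your buffer crosslinks. Your DNA is held only by the folded protein, which SDS unfolds.

So elute in SDS sample buffer as usual, run a polyacrylamide gel briefly enough to keep the free probes on it, and compare each dye with its input lane.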